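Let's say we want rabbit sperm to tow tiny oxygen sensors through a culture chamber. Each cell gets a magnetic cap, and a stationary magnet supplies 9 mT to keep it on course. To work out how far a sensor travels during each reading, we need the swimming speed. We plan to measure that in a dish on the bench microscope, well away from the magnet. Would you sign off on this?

I wouldn't yet. Capped bull sperm swim about 1.6 times as fast along their paths at 5–10 mT, with no discernible change in beat frequency. Leave out the field and you come up about 40% short. My own hunch is that the field limits the head's swinging and so reshapes the stroke. Rabbit cells towing sensors may or may not gain speed, so follow about ten in the chamber with the field off, on and off again, measuring path speed and straight-line progress. Then calculate travel per reading from the 9 mT tracks.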